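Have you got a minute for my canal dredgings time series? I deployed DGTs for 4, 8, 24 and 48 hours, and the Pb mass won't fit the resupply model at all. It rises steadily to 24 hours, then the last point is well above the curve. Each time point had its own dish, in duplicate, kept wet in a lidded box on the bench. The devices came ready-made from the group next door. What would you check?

I'd check pH and redox first. Resupply from a fixed pool can't make uptake accelerate, so if both 48-hour duplicates are high, something probably started releasing Pb.

My first guess is oxidation. Canal dredgings are often sulfidic, and air can release Pb even while they stay wet. Look for a paler or orange surface, rising sulfate and falling pH. If yours were already aired and then rewetted, the reverse is likelier, with oxides dissolving as they go anoxic. Fe and Mn in your existing eluates should then jump too.

Also ask next door exactly which binding gel they gave you. An acidic one such as TK100, or a poorly rinsed one, may gradually overcome the local buffering and mobilise Pb. If it is TK100, even the earlier points could be inflated, so treat them as upper bounds and use Chelex for the resupply fit.

To separate these, run dishes for 48 hours with their device, a known Chelex device and a dummy without binding gel, then measure pH and porewater Pb beneath each. Changes under all three implicate the sediment, while changes under theirs alone mean you should switch devices. If only one duplicate was high, suspect contamination or sediment on the gel instead.

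For the repeat, keep anoxic material under nitrogen, or let aired material stabilise at constant moisture. Add a 36-hour point and a second 4-hour deployment on the last day to reveal drift. Meanwhile, fit the first 24 hours provisionally and show the last point separately.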